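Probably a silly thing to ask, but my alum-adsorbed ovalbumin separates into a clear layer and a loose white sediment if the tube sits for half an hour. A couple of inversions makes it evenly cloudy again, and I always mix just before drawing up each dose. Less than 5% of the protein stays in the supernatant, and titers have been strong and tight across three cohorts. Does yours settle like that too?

That settling is completely normal for alum. The particles form loose aggregates a few microns across, large enough to sink within half an hour and carry the adsorbed ovalbumin with them. Licensed alum vaccines do the same, which is why their labels tell you to shake them before use.

Your own checks show that the preparation is working well. It resuspends easily, over 95% of the protein is bound, and tight titers across three cohorts suggest that the animals are getting consistent doses.

Keep inverting just before each draw, and inject promptly, because it settles in the syringe too. If you store it, use the fridge and avoid freezing, which causes irreversible clumping. There is nothing you need to change for the next cohort.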